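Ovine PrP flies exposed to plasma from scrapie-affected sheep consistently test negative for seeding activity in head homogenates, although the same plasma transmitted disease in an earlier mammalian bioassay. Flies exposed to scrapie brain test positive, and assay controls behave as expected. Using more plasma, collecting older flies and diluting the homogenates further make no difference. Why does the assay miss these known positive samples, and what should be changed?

The likeliest explanation is the readout. Infected plasma can accelerate climbing decline and death in PrP flies without detectable seeding, whereas brain produces both. Blood prions may be too scarce or propagate differently, so enrichment or second passage is unlikely to rescue seeding.

Measure climbing repeatedly with age, and record deaths three times weekly. Compare infected plasma, matched uninfected plasma and buffer in PrP and driver-matched non-PrP flies. A steeper decline with infected plasma in PrP flies alone is presumptively positive, whatever the seeding result. No cutoff is validated, so set one using known donors and check it blind.

If no phenotype appears, consider poor uptake or a mismatch between isolate and PrP genotype. Feed an endpoint dilution series of brain, ideally from the same sheep, in normal plasma and in buffer. Failure only in plasma indicates interference, favouring buffy coat. Early failure in both suggests trying a better matched line.

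The phenotype does not prove prion infection, so confirm new positives by serial PMCA on donor blood or in ovine PrP mice.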